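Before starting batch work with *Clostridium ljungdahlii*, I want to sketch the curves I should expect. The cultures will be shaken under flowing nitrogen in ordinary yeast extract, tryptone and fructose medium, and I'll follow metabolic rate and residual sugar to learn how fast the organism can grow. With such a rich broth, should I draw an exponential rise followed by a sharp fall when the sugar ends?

I should draw a rise, a brief early dip and then a long plateau with fructose remaining. Rich as it looks, this broth supplies too little iron, although the sugar will all go eventually. Adding 20 µM iron(II) removes the plateau and roughly halves the batch for DSM 13528 at 37°C, with 5 g/L fructose and uncontrolled pH. Since I want the organism's capability, I'll add that dose as 8 mg/L ammonium iron(II) sulfate hexahydrate. To verify it in my setup, I'll run supplemented and plain duplicates from the same growing preculture.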